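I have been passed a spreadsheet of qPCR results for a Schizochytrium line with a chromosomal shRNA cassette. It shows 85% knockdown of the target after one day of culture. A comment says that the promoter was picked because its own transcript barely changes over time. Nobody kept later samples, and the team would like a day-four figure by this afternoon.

A quick answer of 85% would mistake steady transcription for steady silencing. In this organism, the target tends to creep back as the culture gets older. That may be because there is no RNA-dependent RNA polymerase (RdRP) to reinforce the signal, and I cannot rely on slow growth to preserve it.

So I need to confirm that nobody added an RdRP, then bring my number down. Supplying the enzyme wins back around 20% by 96 h, which is my best stand-in for the loss. Taken as points, that gives 85 − 20 = 65%. Taken proportionally, it gives 85/1.2, or about 71%. I will send 65–71% and call it an estimate.

How far do I trust it? I trust the downward direction more than the amount, which is inferred from rescue in a single strain. I will ask whether anything between 50% and 80%, my subjective bracket, would alter their decision. If so, we need qPCR on three independent transformants and the parent at 24, 60 and 96 h.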